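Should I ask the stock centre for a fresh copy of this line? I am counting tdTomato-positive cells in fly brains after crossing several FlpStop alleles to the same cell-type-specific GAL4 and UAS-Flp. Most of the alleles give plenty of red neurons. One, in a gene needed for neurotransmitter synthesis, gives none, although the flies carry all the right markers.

First ask whether your neurons use that transmitter. Despite GAL4 and Flp, a UAS reporter within a gene can remain entirely dark, apparently because the cell silences the surrounding locus. Cholinergic Mi1 cells, for example, light up with ChAT or Rdl insertions but not with Gad1 or VGlut. The evidence is narrow, so test your line by crossing it to nSyb-GAL4 with UAS-Flp. Patterned labelling clears the stock, and your other alleles already clear the driver and Flp. You can then report zero labelling for that pairing, although inversion remains unknown.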